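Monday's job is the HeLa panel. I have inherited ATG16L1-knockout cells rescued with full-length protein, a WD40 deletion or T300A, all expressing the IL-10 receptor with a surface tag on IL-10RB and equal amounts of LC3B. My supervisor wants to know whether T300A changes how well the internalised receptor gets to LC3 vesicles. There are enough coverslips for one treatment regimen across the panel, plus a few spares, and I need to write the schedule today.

Colocalisation in fixed cells is roughly arrival rate times dwell time. IL-10RB seems to dwell so briefly that cytokine by itself would leave my three lines looking equally blank. My one regimen will be bafilomycin A1 followed by IL-10.

I hesitated, because the drug shuts down the V-ATPase route to LC3 lipidation, and that route uses WD40. But the domain has more than one job, and this particular overlap becomes easier to see under bafilomycin while still depending on WD40.

I will try 100 nM for 90 minutes, label the tag on ice with drug present, and add warm medium containing drug and 50 ng/ml IL-10. After 30 minutes, the coverslips get five minutes in 100% methanol at −20°C. The timing is not well established, so my spares go first to checking it on the controls and to a drug-only sample.

I will record each cell's receptor vesicle count and LC3-positive share, with a shifted channel for chance overlap. T300A gets the score (T300A − deletion)/(full-length − deletion), but only if those controls are clearly apart.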